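What does faint binding actually tell me? I have been reading about an antibody that finds malaria parasites on fresh mosquito guts but can miss them completely after paraformaldehyde fixation. The fixative probably changes the shape it recognises, so a heavy infection passes for none.

Then there is Siglec-1, an immune receptor that clings to sialic acid sugars on its own cell. One high-affinity antibody stains it more brightly once those sugars are removed, although other probes indicate little change in amount. In both cases, the state of one site governs how much target there seems to be.

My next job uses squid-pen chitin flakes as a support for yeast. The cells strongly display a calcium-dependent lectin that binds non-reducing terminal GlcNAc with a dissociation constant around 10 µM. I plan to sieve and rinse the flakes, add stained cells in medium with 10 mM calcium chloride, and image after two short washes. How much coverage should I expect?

Like those antibodies, my cells recognise one small part of their target, and the rest cannot compensate if that part is unavailable. Each chain offers just one suitable end, possibly tucked inside a crystallite, while attachment takes several close together. On untreated commercial beads, such yeast can show no specific adhesion, probably for this reason. I suspect sparse coverage on flakes too, which might make me reject a usable support. But squid chitin packs differently, so I need to check.

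I have no fixative to omit or sialic acid to remove. What works for beads is making new ends by partial chitinase digestion. I will keep some flakes untreated and give the rest 0.1–1 mg/mL mixed endo- and exochitinases at pH 6 and 25 °C, sampling at 15, 60 and 240 minutes. These conditions are guesses. After washing thoroughly, I will test displaying and non-displaying yeast on every preparation. If ends are limiting, digestion should increase attachment of the displaying strain alone, and I will adopt the gentlest treatment that does so.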